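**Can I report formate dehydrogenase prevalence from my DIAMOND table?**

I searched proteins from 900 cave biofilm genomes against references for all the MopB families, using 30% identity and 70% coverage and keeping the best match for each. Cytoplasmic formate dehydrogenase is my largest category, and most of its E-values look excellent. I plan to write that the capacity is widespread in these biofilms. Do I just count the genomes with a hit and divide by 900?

That gives only an upper bound on detected carriers. Many hits could be NuoG/Nqo3, a complex I subunit with the same fold but no molybdenum or tungsten cofactor. It can match formate dehydrogenase best even when your database contains NuoG, and an excellent E-value says almost nothing about one missing residue.

**Check the metal ligand in every hit.** Search your contigs and translate the full genes, preserving selenocysteine codons. Align them with characterized enzymes and NuoG, then use a known structure to identify the metal-binding column, which is separate from the iron-sulfur cysteines. Cysteine or selenocysteine passes, a well-aligned sequence with neither fails, and fragments or ambiguous cases stay unresolved. Confirm the calls with a tree and nearby genes, watching for nuo operons.

Then divide genomes with a passing sequence by 900, both with and without unresolved candidates, and see whether the family still ranks first. State the fraction of hits that failed, since its typical size is not well established. Passing supports potential, but does not prove substrate or activity.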